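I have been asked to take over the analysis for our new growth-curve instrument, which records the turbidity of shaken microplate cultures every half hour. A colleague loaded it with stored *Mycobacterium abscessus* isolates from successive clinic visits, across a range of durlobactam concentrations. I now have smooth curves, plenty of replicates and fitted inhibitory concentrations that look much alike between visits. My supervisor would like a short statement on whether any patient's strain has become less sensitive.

My first thought is to tighten the curve fits, but every one of these curves comes from broth. An isolate that has lost PonA1 can have a durlobactam MIC more than sixteen times its parent's on agar while differing by twofold or nothing in liquid. I cannot count on frequent readings to reveal a phenotype that the culture conditions barely express. I need agar dilution before writing that anything is unchanged.

I will make 48-well plates of Middlebrook 7H10, with drug-free wells and durlobactam doubling from 1 up to at least 128 mg/L. Each patient's first and subsequent isolates will go in one run with the type strain. I will dilute them to an OD600 of 0.05, place 15 µL on each well and allow five days at 37 °C.

Before starting, I should verify that this temperature and endpoint work here, and write down how I will treat faint films and lone colonies. The MIC will be the lowest concentration with no visible growth, and I expect about 8 mg/L from the type strain.

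Then I will divide each subsequent MIC by the first. If I get four or more, and fresh cultures reproduce it, I will call that reduced susceptibility. Growth at the top concentration gives me only a lower bound on the ratio. Shifted pairs need sequencing to show that they are related. I will look for frameshifts and early stops in *ponA1*, although finding none would not clear an isolate.

I should be honest that the evidence is narrow. It rests on one strain background, agar selection may have favored such mutants, and medium and reading time are confounded with format. Plotting my agar ratios against the instrument's will show whether the gap occurs here. For now, my statement will say that the liquid assay cannot rule out resistance. I will make no prediction about treatment outcome.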